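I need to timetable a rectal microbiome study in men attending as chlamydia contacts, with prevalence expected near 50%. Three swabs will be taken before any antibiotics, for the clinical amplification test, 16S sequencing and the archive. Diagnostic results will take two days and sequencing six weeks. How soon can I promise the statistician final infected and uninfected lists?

Treatment distorting the communities is the obvious fear, but all sampling precedes it. My date really depends on when a negative becomes final, given one sample from a heavily exposed person. A sensitive assay can't make up for an unrepresentative sample, and the more cases there are, the more get stranded among the negatives.

Here, a clinical sensitivity of 90 to 95% would leave about 5 to 9% of my uninfected list infected. Locking it on day two would dilute the comparison and make later chlamydial reads look like noise.

In women from high-prevalence cohorts, sparse evidence suggests that such reads are mostly missed infections, whatever the diagnostic's detection limit. Rectal swabs may behave differently, so I need time to find out. At week six I'll search every library. I'll then allow two weeks to extract discordant men's archived swabs and run replicate specific qPCR, including blanks and men negative by both methods. I'll promise the lists for week eight, with confirmed cases reclassified.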